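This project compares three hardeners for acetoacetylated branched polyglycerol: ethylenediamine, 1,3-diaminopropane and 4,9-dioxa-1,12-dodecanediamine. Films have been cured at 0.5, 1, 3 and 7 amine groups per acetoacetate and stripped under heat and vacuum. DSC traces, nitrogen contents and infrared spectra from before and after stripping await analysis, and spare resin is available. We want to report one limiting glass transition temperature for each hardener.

First, classify each hardener by the ring it could close when attached at one end, adding three to the number of atoms between its nitrogens. This gives five, six and fifteen, respectively.

Only the long ether diamine will be summarized by a plateau, once its curve is seen to flatten. Excess diaminopropane probably cyclizes onto its own enamine, leaving aminals that withstand stripping and contribute no crosslinks. Averaging its high-feed films would understate the attainable Tg. Ethylenediamine is suspect only by analogy, so its curve must decide.

For both short hardeners, we will cast additional films at 1.2, 1.4, 1.8 and 2.4, then report the maximum Tg, its feed ratio and the transition width.

Nitrogen content will not qualify any film as fully crosslinked, since it can stay near stoichiometric while Tg declines. Equilibrium swelling will test connectivity. To check the proposed cause, we will examine high-feed spectra for renewed ester absorption at 1739 cm⁻¹ and a band around 1238 cm⁻¹, using the 1714 cm⁻¹ ketone to recognize unreacted acetoacetate.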